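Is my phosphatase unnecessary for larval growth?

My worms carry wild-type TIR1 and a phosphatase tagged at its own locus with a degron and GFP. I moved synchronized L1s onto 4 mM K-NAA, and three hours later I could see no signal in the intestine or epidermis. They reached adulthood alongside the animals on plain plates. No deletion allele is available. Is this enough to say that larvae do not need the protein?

Test the strain on 4 mM IAA before saying that. Run it beside a matched ethanol control, fresh 4 mM K-NAA plates, and plain medium, with the TIR1-only parent on all four. The same target can give arrest on one auxin and adults on the other. Your vanished signal does not predict which is stronger, possibly because the cells you imaged are not those that matter. Reproducible arrest on either, with healthy controls, shows a requirement. Normal development with verified depletion on both supports "no requirement detected."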